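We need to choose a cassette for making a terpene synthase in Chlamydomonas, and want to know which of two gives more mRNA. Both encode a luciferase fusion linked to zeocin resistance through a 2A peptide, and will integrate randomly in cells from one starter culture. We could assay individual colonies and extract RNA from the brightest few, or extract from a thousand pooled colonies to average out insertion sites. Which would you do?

Differences between host cultures would be the common objection, but a single starter removes them. The choice really turns on whether a large sample is also a strong one. Numbers reduce random scatter, yet they cannot raise the concentration of a signal that most members lack, and near the detection limit unequal signals look much the same.

Your thousand colonies may be largely non-expressers. Linking the gene to the marker sounds protective, but in this alga it does not guarantee that a majority express. RT-qPCR could then score the cassettes as tied despite a clear luciferase difference, and you might keep the poorer one. Dilution is the probable reason. The case rests on little data and experience elsewhere is uneven, which favours the route that lets you check.

Take the first route, with identical effort for both cassettes, because a bigger screen tends to find brighter winners. Pick about 160 colonies each at random, grow them for three days in 200 µL TAP, and measure activity above the parent relative to chlorophyll. If most of both sets express, you can still pool broadly. If few do, expand the top five, assay them again, and prepare DNase-treated RNA from each to see their spread. Scrape the leftover colonies together for an overnight culture and a luciferase reading. Record that reading and the fraction expressing next to the mRNA ratio, which compares your best clones and is not a population mean.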